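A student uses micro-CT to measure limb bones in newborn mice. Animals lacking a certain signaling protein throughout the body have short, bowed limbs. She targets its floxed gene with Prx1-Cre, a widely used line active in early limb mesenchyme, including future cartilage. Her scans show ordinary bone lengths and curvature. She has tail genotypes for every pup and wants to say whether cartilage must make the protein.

Question 1. Do the scans show that cartilage can do without it?

No. Early Cre activity can leave undeleted cells that supply enough signal.

Question 2. What should she do next?

She should measure floxed exon loss in growing embryonic cartilage and try an independent driver, such as Col2a1-Cre. Later drivers sometimes uncover missed defects. Findings are mixed, so she must check deletion with each.

Question 3. What can she report now?

She detected no defect in this genotype at birth. "Dispensable" requires timely, near-complete loss, ideally with both drivers agreeing.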